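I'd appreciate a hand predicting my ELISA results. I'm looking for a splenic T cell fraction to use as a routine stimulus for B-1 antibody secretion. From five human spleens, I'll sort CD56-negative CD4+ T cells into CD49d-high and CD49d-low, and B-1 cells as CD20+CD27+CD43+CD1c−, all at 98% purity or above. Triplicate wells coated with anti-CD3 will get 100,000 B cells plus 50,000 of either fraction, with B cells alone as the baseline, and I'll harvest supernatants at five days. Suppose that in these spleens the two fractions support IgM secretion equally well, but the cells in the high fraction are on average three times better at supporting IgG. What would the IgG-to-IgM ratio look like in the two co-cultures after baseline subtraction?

Let's call the baseline-subtracted outputs with the low fraction G for IgG and M for IgM. On your supposition, the high fraction gives 3G and M, so we are comparing 3G/M with G/M.

We might wonder whether follicular helper cells travel in the CD49d-high gate and supply the extra help. They could, but the threefold advantage is an average over whatever that fraction contains, so their contribution is already counted. Their identity would matter for explaining the mechanism, whereas we only need a fraction that works as a stimulus. Sorting impurity is small too: swapping 2% between fractions gives 2.96 against 1.04, still about 2.8-fold.

Next we check whether anything runs out. We start with 150,000 cells in perhaps 200 microlitres, an ordinary load for five days. If roughly 1 to 10% of the B cells secrete 10 to 50 picograms daily over the last two days, we get about 0.1 to 5 micrograms of antibody per millilitre. That is little drain on the medium, and antibody is stable over this period. It is well above ELISA detection limits of a few nanograms per millilitre, so even a modest IgG share should be measurable, although we will probably need dilutions to stay on the standard curves.

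Could help itself saturate? We have one T cell for every two B cells, and only some will be effective helpers. To erase the difference, the weaker fraction would already have to drive nearly maximal IgG secretion, and nothing here suggests that at this modest ratio.

So we expect the baseline-subtracted IgG-to-IgM ratio to be about three times higher with CD49d-high cells than with CD49d-low cells, with similar IgM in both. We cannot predict the absolute ratios, but if the low co-culture gave 0.2, the high one would give about 0.6.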